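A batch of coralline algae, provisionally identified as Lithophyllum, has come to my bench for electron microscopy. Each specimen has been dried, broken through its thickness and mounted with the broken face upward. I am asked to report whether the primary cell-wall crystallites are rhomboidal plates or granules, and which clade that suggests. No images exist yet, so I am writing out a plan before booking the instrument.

Most people would zoom straight in on the perithallus, since it fills the fracture and is solidly calcified. Yet its primary crystallites often appear as tattered rhomboids or shapeless grains, so I could call a plate-bearing specimen granular. Dissolution and recrystallization might be responsible, though that is unproven. The clearest plates are in the hypothallus, however old that tissue seems, and finding it deserves most of my time.

First, I will scan each vertical face at low power for the cells that grew directly on the substrate.

Second, where that base is lost or damaged, I will search for a buried conceptacle. Prostrate cells spreading over its roof, near the pore canal, form a secondary hypothallus that I can use.

Third, I will magnify the junctions between neighbouring hypothallial filaments, since cross walls within a filament carry little primary mineral. I want the outermost layer, lying parallel to the membrane. The radial secondary rods and the grains lining the lumen stay out of this score.

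Fourth, I will look for thin, closely packed rhomboids around 0.3–0.4 µm across, possibly stacked. They must face me, because their edges can pass for rods.

Fifth, I will confirm the shape in several cells, log the tissue, and compare specimens only within that tissue. Grainy perithallus will not overrule hypothallial plates.

Sixth, if there is no hypothallus, I will try epithallial and meristem side walls. Irregular grains alone will mean "undetermined".

Rhomboids together with radial secondary rods would support Lithophylloideae, but species names need other characters or DNA. Published schemes use epithallial and meristem walls, and hypothallial rhomboids may not be exclusive to this clade. Support for this tissue choice is also slim, with mixed results elsewhere, so I will check it on a sequenced specimen before starting the batch.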